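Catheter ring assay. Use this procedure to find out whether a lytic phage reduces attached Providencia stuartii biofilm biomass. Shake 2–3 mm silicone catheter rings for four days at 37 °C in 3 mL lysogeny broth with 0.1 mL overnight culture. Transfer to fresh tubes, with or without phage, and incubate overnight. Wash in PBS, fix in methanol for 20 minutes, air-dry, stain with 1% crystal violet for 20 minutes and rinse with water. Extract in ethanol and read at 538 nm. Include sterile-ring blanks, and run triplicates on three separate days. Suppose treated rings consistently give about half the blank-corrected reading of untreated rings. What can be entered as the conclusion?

Crystal violet binds attached cells and matrix, so the extracted dye measures the total material remaining on a ring. Silicone can retain some dye itself, but the sterile-ring blanks account for that. Washing also dislodges some biofilm, but both groups receive the same transfer, washes and fixation, so handling would not be expected to produce a consistent twofold difference. Reproducing that difference on three separate days makes chance variation between rings an unlikely explanation.

The stain does not distinguish live from dead cells, and the comparison is with untreated rings incubated for the same time. The reduction therefore includes both any removal of existing biofilm and any growth prevented overnight. Either counts towards the question being asked.

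Record the treated-to-untreated ratio for each day, with the mean and spread of those three values, and enter: **Overnight phage treatment reduced attached P. stuartii biofilm biomass on silicone catheter rings by about 50% relative to untreated controls, as measured by crystal violet staining.**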